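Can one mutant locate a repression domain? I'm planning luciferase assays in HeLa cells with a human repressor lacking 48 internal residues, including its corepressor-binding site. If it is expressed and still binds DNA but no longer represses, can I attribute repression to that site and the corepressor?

Not yet. Big deletions can disable an intact neighboring segment while sparing expression and other functions. That is documented for one adenoviral E1A activity in one cell line's reporter assays, so check your repressor too.

Scan the region and both flanks with gapless deletions of 10 to 25 residues. Test whether tagged fragments lacking the region repress with the original specificity. Where a small deletion fails, especially between domains, insert equally long scrambled sequence and retest each activity. Rescue suggests a spacer. Until that is done, just call the mutant inactive.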